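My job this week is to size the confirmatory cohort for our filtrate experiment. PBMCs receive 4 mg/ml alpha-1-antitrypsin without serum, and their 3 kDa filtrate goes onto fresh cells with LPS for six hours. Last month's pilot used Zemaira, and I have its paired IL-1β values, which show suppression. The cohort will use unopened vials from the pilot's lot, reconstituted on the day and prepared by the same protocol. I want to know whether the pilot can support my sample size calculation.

The vials come from the pilot's own lot and will be handled identically. I would worry about transferring an effect size if the preparation changed, because suppression in this assay follows the free thiol on Cys232. Moving to a thiol-poor product such as Prolastin could remove the effect, and choosing a product from ATP-triggered results could point me in the wrong direction. Here the material, stimulus and cell type all stay the same, so an ordinary paired calculation is appropriate.

For each pilot donor, I'll subtract log IL-1β with untreated-cell filtrate from log IL-1β with treated-cell filtrate. I'll call the standard deviation of those differences s, and the smallest log difference worth detecting d. For 80% power at a two-sided 5% level, the starting estimate is n = 7.85 × (s/d)². I'll refine that with paired t-test software, since the approximation runs low for small cohorts.

Pilot estimates are noisy, so I'll use a cautious s and allow for failed cell isolations. Then I can schedule the donors, with our usual controls.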